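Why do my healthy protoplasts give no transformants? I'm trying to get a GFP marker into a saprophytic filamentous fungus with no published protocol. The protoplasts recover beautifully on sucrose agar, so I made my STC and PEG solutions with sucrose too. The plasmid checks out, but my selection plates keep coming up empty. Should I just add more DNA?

You picked your buffer sugar by recovery on agar, and the winner there can be almost useless during transformation. Try mannitol, sorbitol and sucrose in both solutions, each with 20%, 40% and 60% PEG4000, since the wrong PEG level masks a good sugar. Run triplicates using the same protoplast batch, DNA dose and agar, then compare transformant numbers. Don't skip 200 g/L mannitol because it needs warming to dissolve. In Ilyonectria, pairing it with 40% PEG can be the only thing that works. Evidence is limited, though, and your fungus may prefer another sugar.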